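A measurement that tops out early can stay level while much of what drives it disappears. Mice can perform tasks normally although many neurons in the relevant brain region have lost a receptor, possibly because the remainder suffice. Recording from single cells exposes a loss that behaviour misses.

Likewise, a somewhat weakened bacterium can kill injected insects as reliably as its parent, probably by overwhelming them anyway. The gap can appear once the dose is low enough to leave a few survivors. Both tests are too easy to pass.

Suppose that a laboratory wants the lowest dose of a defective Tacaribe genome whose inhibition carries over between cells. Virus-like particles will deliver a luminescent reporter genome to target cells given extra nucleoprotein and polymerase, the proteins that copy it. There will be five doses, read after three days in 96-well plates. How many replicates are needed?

Replication cannot restore a difference that an undemanding test has flattened. The extra proteins, like spare neurons or an overwhelming inoculum, sustain the outcome, here probably by relieving competition between genomes. They largely hide interference even when less reporter genome is packaged, so effective doses would be scored as inactive.

Choose the targets before counting wells. Use untransfected cells, provided that their signal dims when the particles are diluted and clearly exceeds a background control prepared without polymerase. Run a pilot with perhaps three independent preparations, expressing each dose relative to no defective genome. Then calculate replicate numbers from the variation in those untransfected targets.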